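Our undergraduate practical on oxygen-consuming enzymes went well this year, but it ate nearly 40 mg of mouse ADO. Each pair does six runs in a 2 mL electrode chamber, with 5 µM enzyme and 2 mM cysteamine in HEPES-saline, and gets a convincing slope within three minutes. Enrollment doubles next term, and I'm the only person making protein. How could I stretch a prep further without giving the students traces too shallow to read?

I'd try 2.5 µM enzyme in a 1 mL reaction, with 40% (v/v) glycerol to maintain the slope. That uses a quarter of the protein per run, so twice the class would need about 20 mg.

Start with the volume, since reducing it costs no signal: the slope depends on enzyme concentration. Many electrode chambers have an adjustable plunger and work well at 1 mL. Check that yours seals without bubbles and stirs smoothly.

Concentrated glycerol activates mouse ADO, apparently by helping cysteamine bind the iron through both its thiolate and amine. At 2 mM cysteamine, it may raise the rate roughly fourfold, so 1 to 1.5 µM enzyme could suffice. Compare 0, 40 and 55%, air-equilibrating and calibrating in each, since glycerol changes oxygen solubility and slows its transfer. Low percentages do little, and sucrose, PEG-200 and BSA inhibit.

Next, compare 2, 5, 10 and 20 mM cysteamine, because 2 mM is below saturation. Run a no-enzyme blank at each concentration, as thiol autoxidation rises too. If the chambers are jacketed, working at 30 to 37 °C should also help, provided you equilibrate the buffer and calibrate at that temperature. Then titrate the enzyme down until you get roughly a 10% fall in oxygen over the run, at a rate at least five times the blank. Recording for five minutes and narrowing the displayed oxygen range will make a slower trace just as convincing.

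If the chambers are fixed at 2 mL, halving the enzyme alone keeps you at this year's 40 mg. If all six runs currently contain enzyme, cutting to four plus two blanks brings that to about 27 mg, and students can pool class data for replicates. Groups of three would save another third, at the cost of some hands-on time.

Check the handout losses as well. Six of your current runs need about 1.8 mg per pair, so anything beyond that went on repeats and leftovers. Give each pair a measured aliquot with about 15% extra, keep it on ice, and hold the spares yourself. Flash-freeze the prep in session-sized portions, and pilot the final conditions on a teaching electrode with an aliquot that has been thawed for the length of a class.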